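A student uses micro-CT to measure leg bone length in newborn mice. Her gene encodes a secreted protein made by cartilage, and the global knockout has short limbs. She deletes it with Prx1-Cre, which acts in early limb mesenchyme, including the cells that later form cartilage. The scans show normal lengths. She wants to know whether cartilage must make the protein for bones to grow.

What would most people try first?

They would look for another source. However, early Cre activity can leave undeleted cells that supply their neighbors.

What should she do instead?

She should measure floxed exon loss in growing cartilage and repeat with Col2a1-Cre, including Cre-only controls. A later driver can reveal a missed phenotype. Findings differ among labs, so she must check both lines herself.

What can she report now?

She detected no shortening in Prx1-Cre mutants at birth. Without verified, near-complete loss, cartilage may still require the gene.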